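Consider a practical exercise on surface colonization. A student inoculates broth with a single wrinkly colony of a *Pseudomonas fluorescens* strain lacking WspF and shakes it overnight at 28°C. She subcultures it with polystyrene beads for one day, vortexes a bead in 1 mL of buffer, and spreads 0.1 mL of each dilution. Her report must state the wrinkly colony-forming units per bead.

The shaken overnight deserves attention, because it lets variants that make less matrix gain ground before attachment begins. Beads do not necessarily filter them out. Perhaps a third of recovered colonies will be smooth, though this estimate has little support across strains and needs checking locally.

The student should therefore plate her dispersed starter as well as her bead suspension, and determine smooth / (smooth + wrinkly) for each. Her answer is the wrinkly colony count × dilution factor × 10, reported with the total and both fractions. Including smooth colonies would overstate it.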